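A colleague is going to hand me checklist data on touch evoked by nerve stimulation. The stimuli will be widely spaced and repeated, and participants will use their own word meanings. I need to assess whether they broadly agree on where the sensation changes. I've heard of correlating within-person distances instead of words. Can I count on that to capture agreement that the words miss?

Yes. The gain is known for exactly this kind of data. People select different words while largely agreeing on which stimuli differ. Word correlations miss changes that land in different columns, with or without baseline subtraction, whereas distances count them wherever they land.

I'll turn each participant's felt trials into proportions, x(a,k), for stimulus a and word k, then compute d(a,b) = √Σₖ(x(a,k) − x(b,k))². Keeping only the entries above the diagonal, I'll correlate those distances for every pair of participants and give my colleague the Pearson coefficients as the measure of coarse agreement.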